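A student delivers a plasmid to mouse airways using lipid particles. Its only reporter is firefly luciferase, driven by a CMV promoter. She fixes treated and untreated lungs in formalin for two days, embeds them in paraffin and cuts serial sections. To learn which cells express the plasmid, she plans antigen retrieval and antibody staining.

**When is imaging before immunostaining worthwhile?**

Abundant TagGFP2 or mScarlet can stay fluorescent in paraffin-embedded lung, so dewaxing, rehydrating and mounting with DAPI may suffice. Labs differ on survival, so check against a stained neighbouring section from a known positive.

**Does that apply here?**

No. Luciferase makes light by a reaction with luciferin and is not a fluorescent protein. There is no reporter fluorescence to preserve.

**How should she proceed?**

She should perform retrieval and anti-luciferase staining as planned, treating the untreated lungs identically as negative controls.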